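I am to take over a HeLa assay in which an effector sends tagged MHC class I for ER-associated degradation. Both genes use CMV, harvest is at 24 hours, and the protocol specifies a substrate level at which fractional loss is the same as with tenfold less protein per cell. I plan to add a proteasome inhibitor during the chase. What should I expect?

The strongly driven substrate gives me pause. Anything made faster than the cell can handle it may appear unregulated, and treatment effects then shrink. CMV-driven heavy chain can sit largely undegraded while bound to its effector, probably because the downstream machinery is overloaded. If that applied here, I would underrate the inhibitor, and would need to move the substrate to SFFV U3 before touching the effector dose.

But overload would mean that lowering expression increases the fraction destroyed. At this protocol's level, a tenfold reduction per cell changes nothing, so the design already passes the test for saturation.

I expect heavy chain to decline in the solvent control and more of it to survive with the inhibitor. I will keep both CMV plasmids at their usual doses and go ahead.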